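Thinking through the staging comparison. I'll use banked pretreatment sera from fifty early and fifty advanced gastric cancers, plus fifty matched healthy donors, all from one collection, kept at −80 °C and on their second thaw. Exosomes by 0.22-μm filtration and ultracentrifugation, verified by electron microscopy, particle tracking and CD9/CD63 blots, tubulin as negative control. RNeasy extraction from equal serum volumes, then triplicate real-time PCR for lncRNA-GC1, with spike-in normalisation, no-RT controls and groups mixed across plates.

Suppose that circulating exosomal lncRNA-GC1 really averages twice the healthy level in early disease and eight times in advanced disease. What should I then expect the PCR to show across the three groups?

With equal serum volumes and spike-in normalisation, your assay measures exosomal lncRNA-GC1 per volume of serum, which is the quantity you are supposing differs. The ratios should carry through unless losses differ systematically between groups.

The obvious worry with banked serum is ribonuclease damage during handling and thawing. However, RNA inside exosomes is shielded by a membrane, and storage at −80 °C with a second thaw is mild treatment. Your samples also share a collection and thaw history, so a common fractional loss cancels from the ratios. Erasing even the early-stage difference would require those sera to lose half their target relative to the healthy sera, and nothing here suggests that.

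Ultracentrifugation recovery is also incomplete and variable, and a spike-in added at lysis corrects only the later steps. That will broaden each group's distribution, but there is no good reason to expect a twofold bias by stage, much less an eightfold one. Mixing groups across spins, as you do across plates, keeps it as noise.

You should therefore see a stepwise rise close to 1:2:8. At near-100% amplification efficiency, normalised Ct values should be about one cycle lower than healthy in early cancer and three cycles lower in advanced cancer, leaving two cycles between the cancer groups. Those shifts assume broadly similar distribution shapes, since mean Ct reflects the geometric mean. For a rough illustration, a between-person standard deviation of 1 to 1.5 cycles gives a standard error of 0.2 to 0.3 cycles for a difference between groups of fifty, so even the early shift should be detectable. Expect considerable overlap between individual healthy and early samples, with much clearer separation of advanced disease.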